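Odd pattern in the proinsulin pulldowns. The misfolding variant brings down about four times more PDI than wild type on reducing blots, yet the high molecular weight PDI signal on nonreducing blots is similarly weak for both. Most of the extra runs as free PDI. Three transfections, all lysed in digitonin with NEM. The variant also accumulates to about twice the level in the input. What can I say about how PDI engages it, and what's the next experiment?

You can say that more PDI associates with the variant, but not yet how it is held. Noncovalent, chaperone-like binding is plausible. However, twice as much proinsulin could explain part of the increase, leaving about twofold more PDI per molecule. Normalize to proinsulin recovered in each pulldown, measured on the reducing blot, before quoting a number.

The main alternative is that mixed disulfides resolved during handling. NEM added at lysis can be too slow, and PDI's resolving cysteine (the second in CGHC), if buried, may escape even prolonged NEM treatment and break the bond during unfolding in SDS. Large complexes can transfer poorly too, so treat the weak upper signal as a lower bound. The association could also be indirect, through BiP or another partner.

Next, I'd compare native and denaturing pulldowns, co-expressing tagged wild-type PDI or a CGHA mutant of each active site separately. Adjust the DNA to match expression and include a control without bait. Treat intact cells with fresh 20 mM NEM in cold PBS for 10 minutes, lyse as usual and split. Keep half native. Heat the other half in 1% SDS with NEM and no reductant, then dilute tenfold into 1% Triton buffer before the pulldown. Check that your antibody or tag still captures denatured bait. Run the eluates both ways, but quantify from reducing lanes, where smeared adducts collapse into one PDI band.

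If the extra PDI survives denaturation and runs high without reductant, you were missing mixed disulfides. If it disappears even with the CGHA mutants, noncovalent binding is likely. Survival only with a mutant suggests bond loss, though these mutants also stabilize normally transient or non-native adducts, so check that the bands migrate like those with wild-type PDI. Should the result be borderline, quench a parallel dish with 10% TCA and dissolve it in buffered SDS with NEM, which traps short-lived adducts more reliably but may still miss some.

If the association looks noncovalent, compare tagged wild-type PDI with a version lacking all four active site cysteines and a b′ domain binding mutant. Binding that survives loss of the cysteines but drops with the b′ mutation would support recognition as a chaperone client.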